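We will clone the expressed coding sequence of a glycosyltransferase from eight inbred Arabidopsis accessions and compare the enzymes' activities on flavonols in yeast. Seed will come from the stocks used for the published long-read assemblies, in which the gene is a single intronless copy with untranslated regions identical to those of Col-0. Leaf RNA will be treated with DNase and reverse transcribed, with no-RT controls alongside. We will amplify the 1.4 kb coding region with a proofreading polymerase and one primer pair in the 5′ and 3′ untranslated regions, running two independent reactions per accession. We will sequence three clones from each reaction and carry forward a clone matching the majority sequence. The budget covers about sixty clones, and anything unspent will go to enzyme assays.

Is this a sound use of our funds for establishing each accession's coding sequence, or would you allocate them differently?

The proposal would sequence 48 clones, four fifths of the available budget, to establish sequences that are largely known already. The seed comes from the stocks used for the long-read assemblies, and the gene is intronless, so each coding sequence can be read directly from its assembly.

Sequencing several clones from independent reactions is worthwhile when the template is unknown or mixed. Here, inbreeding makes a second allele unlikely, a single copy leaves no duplicate locus to form chimeras with, and the absence of introns leaves little scope for splice variants. Identical untranslated regions also remove the concern that the primers will favour some accessions. Contaminating genomic DNA would carry the same coding sequence, and the DNase treatment and no-RT controls already protect the claim that the gene is expressed.

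The remaining risk is a mutation introduced during reverse transcription or PCR, which could masquerade as a natural difference in enzyme activity. Every construct therefore needs to be sequenced in full, but a majority vote is unnecessary for recognizing a correct one. With a proofreading polymerase and a 1.4 kb insert, I expect most clones to be free of errors. An assembly could also contain a mistake, particularly in a homopolymer run, but it is very unlikely that a clone would independently acquire the same one. Exact agreement between clone and assembly is thus strong confirmation of both.

I would allocate the funds differently, and I am confident that little certainty would be lost. Run one amplification per accession, sequence one clone across the whole insert, and carry it forward if it matches that accession's assembly. Where it differs, sequence another clone from an independent reaction, accepting a departure from the assembly only if it recurs. This should require roughly ten to twelve clones in all. The substantial saving should go to the flavonol assays, where further replication will do more to reveal real differences among the enzymes.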